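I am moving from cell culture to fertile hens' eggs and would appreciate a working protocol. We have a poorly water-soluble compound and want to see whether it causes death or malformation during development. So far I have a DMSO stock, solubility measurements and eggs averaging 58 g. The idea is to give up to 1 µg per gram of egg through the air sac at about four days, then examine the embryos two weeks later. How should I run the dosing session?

Build the session around one rule: an injected egg gets sealed and placed on its side straight away, before you reach for another.

It is tempting to treat a tray like a culture plate, dosing every position and letting it stand. However, an embryo this young sits uppermost on the yolk, so in an upright egg it lies just below the DMSO. Waiting even a few minutes is reported to raise mortality, and differences in waiting can pass for toxicity.

1. Start incubation with the eggs horizontal, at 37.5°C and 60% humidity. Arrange a bench cradle that keeps them that way.
2. On dosing day, candle them and trace each air sac. Randomise the living embryos and rotate through the treatments as you work.
3. Get the paraffin molten and the labels and dilutions finished. Multiply dose by egg mass and divide by injection volume. For you, 1 µg/g in a 58 g egg, delivered in 20 µl, needs 2.9 µg/µl.
4. Take a single egg, disinfect its broad end and drill above the air sac.
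5. Let 20 µl fall onto the inner shell membrane, keeping the tip from piercing it.
6. Close the hole with paraffin and lay the egg in the cradle, aiming for seconds. Record keeping can wait until it is there.
7. Move the eggs to randomly chosen incubator places without standing them up again, and turn them every six hours.

The orientation advice is practical experience with an unproven mechanism, and it may not extend to older embryos, other solvents or yolk injection. Test your own handling first by candling vehicle-only and uninjected eggs. Hope for roughly nine in ten alive on day 18. If the vehicle group does much worse, investigate time upright and torn membranes before cutting the volume.

Should the treated embryos look normal, measure the compound in plasma or tissue from a few at each dose before concluding that it does nothing.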